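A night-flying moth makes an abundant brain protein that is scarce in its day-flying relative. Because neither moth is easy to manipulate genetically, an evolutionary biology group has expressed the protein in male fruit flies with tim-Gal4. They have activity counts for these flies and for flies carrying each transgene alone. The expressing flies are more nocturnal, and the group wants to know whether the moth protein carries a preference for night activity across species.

Start with what contributes to a fly's score, I = (D − N)/(D + N), where D and N are its mean daytime and nighttime activity. Setting insertion effects aside, a fly with either transgene alone has a baseline score, b. An expressing fly has b + e + s, where e comes from making extra protein and s from that protein's particular properties.

Subtracting a parent leaves e + s, however many flies are measured. We cannot assume that e is zero, because unrelated proteins driven by tim-Gal4 can move this score without disturbing period or rhythm strength.

Isolating s requires flies scoring b + e. Therefore, drive lacZ and luciferase separately with tim-Gal4, matching background, copy number and preferably vector and insertion site. Record everything together, including all outcrossed parents. Each unrelated protein minus its parents estimates e, and the moth protein minus each unrelated protein estimates s.

Since e may vary between proteins and has no established universal size, require consistent differences from both proteins and the parents in Tukey comparisons, unexplained by UAS-only differences. Otherwise, the data do not support a transferred night preference.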